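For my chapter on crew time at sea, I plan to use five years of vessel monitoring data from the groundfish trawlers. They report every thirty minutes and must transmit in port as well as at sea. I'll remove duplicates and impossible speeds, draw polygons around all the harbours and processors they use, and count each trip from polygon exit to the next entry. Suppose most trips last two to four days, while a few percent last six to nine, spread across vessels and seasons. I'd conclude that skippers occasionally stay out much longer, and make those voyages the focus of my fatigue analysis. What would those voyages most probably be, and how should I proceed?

Six to nine days is physically possible for a trawler, given poor fishing, distant grounds or time sheltering from weather. It is also about the length of two ordinary trips plus a turnaround. Weather should cluster by date and distant fishing by vessel or season, so a thin scatter across the fleet makes merged trips worth considering.

The nominal reporting interval cannot easily merge them. Unloading takes several hours, which should leave around ten or more positions inside a polygon. An omitted landing site is also unlikely if all harbours and processors are covered, and ordinary position error is tiny relative to a harbour.

That argument assumes, however, that required transmissions actually reach the dataset. A unit may lose power alongside, have its antenna obstructed, or suffer an outage. A vessel steaming at eight to ten knots covers four or five nautical miles between reports, so it can cross a tight polygon and reach the berth without recording an entry. One silent spell alongside then erases the whole call. If this happens at just three calls in a hundred, about three percent of apparent trips become doubles. With four hours missing per affected call and three days per trip, less than 0.2 percent of positions need be lost. The data would look almost complete, and removing duplicates and impossible speeds would not expose the problem.

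These voyages are therefore most probably pairs of normal trips joined across an unrecorded port call, although some may be real. Before building the fatigue analysis around them, inspect each long track for a midway approach to port accompanied by a reporting gap, and match its dates against landing records or logbooks. Split those with an intervening landing, and treat only the confirmed continuous voyages as extended time at sea. The split cases may still matter for fatigue, as consecutive trips with little rest between them.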